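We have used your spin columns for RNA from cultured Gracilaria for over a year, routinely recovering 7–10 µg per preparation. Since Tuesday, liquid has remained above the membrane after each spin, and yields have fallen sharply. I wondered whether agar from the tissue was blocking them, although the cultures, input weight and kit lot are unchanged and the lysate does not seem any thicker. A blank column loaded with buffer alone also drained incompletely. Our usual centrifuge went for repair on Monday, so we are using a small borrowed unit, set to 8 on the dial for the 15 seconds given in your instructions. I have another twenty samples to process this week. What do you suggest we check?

The borrowed centrifuge is the most likely cause, and it is probably delivering too little force. A blank column that drains poorly rules out agar as the main explanation, and the timing matches the change of machine.

1. Find out what 8 on the dial means. It may be 8,000 rpm or an arbitrary setting, whereas spin columns typically need at least 8,000 × g. Check the manual, or calculate the force as 11.18 × rotor radius in cm × (rpm/1,000)². At a 6 cm radius, 8,000 rpm gives only about 4,300 × g, and you would need about 11,000 rpm.

2. Allow for acceleration. A small unit may spend much of the 15 seconds getting up to speed, so use 30 to 60 seconds at the force given in the protocol.

3. Repeat the blank test with a balanced rotor at that setting. If the column drains completely, process one sample and confirm that you recover your usual 7 to 10 µg before starting the rest.

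4. If the unit cannot reach the required force, use another microcentrifuge. Many mini units manage only about 2,000 × g, and longer spins may pass the liquid without drying the membrane properly. Residual ethanol reduces purity and interferes with downstream enzymes. Any lysate clearing spin also needs its full specified force.

5. If a blank still retains liquid in a centrifuge known to reach the correct force, send us the kit lot number so that we can investigate the columns.

Until this is settled, leave the twenty samples in culture or, if timing matters, snap-freeze them and store them at −80 °C. If you kept this week's columns, a fresh elution at full speed may recover some RNA, but check its integrity and purity before use. The low-yield eluates may also contain wash buffer, so clean them up before reverse transcription.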